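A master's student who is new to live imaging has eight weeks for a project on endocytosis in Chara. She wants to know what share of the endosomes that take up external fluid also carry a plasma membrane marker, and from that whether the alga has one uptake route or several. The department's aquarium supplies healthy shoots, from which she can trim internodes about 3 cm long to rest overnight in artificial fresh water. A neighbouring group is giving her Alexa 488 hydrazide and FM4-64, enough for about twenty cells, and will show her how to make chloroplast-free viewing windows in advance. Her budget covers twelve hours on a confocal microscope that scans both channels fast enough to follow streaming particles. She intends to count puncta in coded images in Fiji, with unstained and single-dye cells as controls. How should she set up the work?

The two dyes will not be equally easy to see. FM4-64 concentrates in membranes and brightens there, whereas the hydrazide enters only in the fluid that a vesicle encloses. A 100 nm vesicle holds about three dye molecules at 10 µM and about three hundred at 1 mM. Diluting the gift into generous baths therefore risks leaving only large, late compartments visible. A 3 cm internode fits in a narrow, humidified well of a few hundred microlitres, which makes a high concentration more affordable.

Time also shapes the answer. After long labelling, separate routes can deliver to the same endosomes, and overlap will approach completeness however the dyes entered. A short pulse, however, is informative only if dyes added together reach the membrane together. What lies between the bath and that membrane? In Chara there is a thick, charged wall, which could delay a cationic, lipophilic dye and an anionic, water-soluble one by different amounts. Vesicles formed in the interval would carry one colour and could mimic a second route in every cell. That is only a possibility, but single-dye controls would not expose it.

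She should therefore let the dyes arrive before uptake starts. Cold largely halts endocytosis while diffusion continues, so she can load both in a small volume on ice, trying perhaps three quarters of an hour, then wash cold, rewarm and confirm that streaming resumes. About eight cells can be treated that way and four given a short warm pulse, with matched chase times. If green-only puncta largely vanish after cold loading, they probably reflected staining or detection. She should report the cold-loaded share per cell, without taking any remainder as proof of separate routes.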